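**Preparing filters for single-cell activity counts**

Gauze laid on a salmon's skin collects mucus, but the liquid spun out of it is short of IgM antibody. Medical wipes spare the antibody and lose another immune protein instead. Each material probably binds part of the sample.

Likewise, molecular tweezers, compounds that block protein interactions, can stick to the beads used to test them. Real inhibitors are then overlooked, and the remedy is to test them in solution. In both cases, something chosen merely for handling keeps hold of a dissolved ingredient.

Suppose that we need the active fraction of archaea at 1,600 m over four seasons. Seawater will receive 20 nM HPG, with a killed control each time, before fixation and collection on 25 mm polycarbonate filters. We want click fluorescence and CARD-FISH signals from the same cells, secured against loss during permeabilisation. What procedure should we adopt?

Securing cells introduces a porous solid, whose many weak binding sites may retain whatever is applied next. For us, the solid is agarose and the solute is dye. Because we look at the solid itself, retention would add background. Embedding first roughly doubles it, possibly for this reason, and faint archaea go uncounted. Unlike the tweezer assay, ours still needs its support, so we postpone adding it.

1. Cut unembedded wedges, including killed controls.
2. Click each in 300 µl of fresh copper mixture with 5–10 µM Alexa Fluor 488 picolyl azide for 30 minutes in darkness. Standard azide detects only about half as many active cells.
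3. Wash three times in 20 ml of ultrapure water and dry at 37 °C.
4. Embed in 0.1% low-melting agarose, permeabilise and hybridise.
5. Dry face down on a 3% gelatine-coated slide and peel off the filter, cutting background about threefold.
6. Confirm cell and signal retention on the first batch before processing the rest.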